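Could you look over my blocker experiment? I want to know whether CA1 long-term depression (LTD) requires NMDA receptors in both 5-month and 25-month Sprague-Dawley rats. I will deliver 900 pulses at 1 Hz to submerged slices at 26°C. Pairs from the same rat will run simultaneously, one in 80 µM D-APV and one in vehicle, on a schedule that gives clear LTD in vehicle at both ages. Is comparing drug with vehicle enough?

Yes, it is. Time since slicing becomes a problem when you compare the amount of LTD between ages, because LTD takes hours to emerge and an aged deficit at 3–5 hours largely closes by 5–7 hours. You are asking only about receptor dependence, and your simultaneous controls already show LTD. In Sprague-Dawley slices of both ages, 80 µM D-APV blocks this LTD whenever it appears, so extra recording windows are unnecessary. Keep your schedule and compare each treated slice with its vehicle partner.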